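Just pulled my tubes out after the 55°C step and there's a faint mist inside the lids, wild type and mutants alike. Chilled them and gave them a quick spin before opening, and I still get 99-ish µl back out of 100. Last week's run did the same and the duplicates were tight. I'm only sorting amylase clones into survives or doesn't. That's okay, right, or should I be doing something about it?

Yes, that's fine. The mist is just a little water condensing on lids that are cooler than the liquid, and chilling and spinning before opening is exactly the right way to deal with it.

Getting about 99 µl back from 100 is within ordinary pipetting error, and far too small a change to affect a survives-or-doesn't call. With tight duplicates and wild type getting the same treatment, you can carry on and score your clones.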